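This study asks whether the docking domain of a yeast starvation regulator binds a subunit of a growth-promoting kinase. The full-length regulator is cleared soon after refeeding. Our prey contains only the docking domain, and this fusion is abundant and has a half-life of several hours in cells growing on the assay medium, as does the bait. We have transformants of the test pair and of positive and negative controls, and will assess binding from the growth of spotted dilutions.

Planned analysis: We will use standard dropout agar. Supplementing it with MG-132, plus SDS for uptake, would be warranted if the proteasome removed either fusion too quickly for the reporter to respond. Although the parent protein is short-lived, the fragment actually being tested lasts for hours under assay conditions, so that concern does not apply. After three days at 30°C, we will call an interaction if the pair exceeds the negative control on selection and grows comparably on the growth control. Otherwise, provided the positive control works, we will report no detectable binding by this domain.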